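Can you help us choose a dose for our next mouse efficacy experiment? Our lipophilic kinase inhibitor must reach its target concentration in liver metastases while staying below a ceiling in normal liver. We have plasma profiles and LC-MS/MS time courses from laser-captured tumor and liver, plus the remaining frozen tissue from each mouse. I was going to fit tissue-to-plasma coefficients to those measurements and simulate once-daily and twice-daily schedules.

Establish recovery in each tissue before simulating. Laser-captured samples can under-read by different factors, which standards added at extraction cannot expose. Low tumor recovery would inflate your required dose, while low liver recovery would make that dose look safer than it is. Evidence across drugs is limited, so you need your own measurements.

Assay conventional homogenates of normal liver and carefully trimmed metastases from the same mice and times. Check stability in each matrix and minimize warm handling.

For each tissue, fit both datasets to dC/dt = k × (R × Cplasma − C), with C the tissue concentration, k the equilibration rate constant and R the tissue-to-plasma coefficient. Model homogenates as C and captured samples as f × C, giving tumor and liver separate recovery factors, f. Plot both datasets over time to check that constant factors reconcile them.

Simulate your schedules using C, carrying through the uncertainty in both factors and the other parameters. Choose a regimen that meets both limits across that range, and document the scaling.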